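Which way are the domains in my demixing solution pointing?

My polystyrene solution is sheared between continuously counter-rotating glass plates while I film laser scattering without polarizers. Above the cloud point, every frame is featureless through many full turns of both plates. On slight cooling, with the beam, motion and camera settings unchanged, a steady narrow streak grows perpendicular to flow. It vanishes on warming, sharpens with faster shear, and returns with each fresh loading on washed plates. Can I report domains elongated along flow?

The usual reading assigns a perpendicular streak to domains stretched along flow, and its weakness is that glass or optics can draw the same streak at certain plate angles. That matters when the cell's own pattern has not been seen around a full rotation. Your warm frames already cover every angle of both plates at identical settings, and they show nothing. The streak also survives reloading and responds to shear, so go ahead without further blanks or masks.

Convert screen radius r using θ = arctan(r/L) and q = (4π/λ)sin(θ/2), where L is the sample-to-screen distance and λ is the laser wavelength. Pick a q band clear of the beam stop and use it throughout. Plot intensity against azimuth, confirm that the maxima sit near 90° and 270° to flow, and report their widths against shear rate at a fixed temperature.

Describe the result as micron-scale domains elongated along flow, and show a warm frame alongside it. Orientation of individual polymer chains is a separate question that these images do not answer.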